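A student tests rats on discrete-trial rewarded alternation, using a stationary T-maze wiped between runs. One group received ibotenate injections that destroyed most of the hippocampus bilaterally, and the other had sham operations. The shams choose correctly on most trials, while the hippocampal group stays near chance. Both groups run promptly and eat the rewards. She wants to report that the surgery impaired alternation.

Question 1. When can this task give a misleading picture of a circuit's importance?

It can underestimate the effect of a partial manipulation, such as chemogenetic inhibition. Rats may keep their scores up by using visual and tactile differences between arms, which wiping leaves behind. A pretrained condition in which the maze rotates unpredictably between runs, with the start fixed in the room, makes those cues unreliable.

Question 2. Does the student need that condition?

She does not. Ibotenate produced extensive permanent lesions, which usually disrupt even standard alternation. Her rats had every cue available and still performed poorly, so compensation has not concealed their impairment.

Question 3. How should she finish the work?

She should calculate each rat's percentage correct, compare the groups, and report the difference with a confidence interval, together with histology and running times. If that comparison supports the apparent gap, she can conclude that hippocampal lesions impaired alternation. She should not attribute this specifically to landmark memory, because the task allows several strategies.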